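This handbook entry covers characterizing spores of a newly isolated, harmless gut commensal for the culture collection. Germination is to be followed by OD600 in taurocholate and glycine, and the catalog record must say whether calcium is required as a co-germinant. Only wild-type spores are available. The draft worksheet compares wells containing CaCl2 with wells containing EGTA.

The EGTA wells strip calcium out, which differs from omitting it. In vitro, C. difficile 630∆erm germinates in taurocholate and glycine without added or stored calcium, yet 2–10 µM EGTA inhibits it. That block isn't established for this commensal.

1. Use ordinary buffer, labeled "no added calcium," because chelation cannot identify a co-germinant requirement.
2. Obtain spores lacking calcium dipicolinate if possible, because wild-type spores release calcium.
3. Titrate EGTA separately to test trace-metal dependence. At the lowest largely blocking dose, compare nothing, EGTA, equimolar CaCl2, and both.
4. If wild-type spores germinate in step 1, record "added calcium not required."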